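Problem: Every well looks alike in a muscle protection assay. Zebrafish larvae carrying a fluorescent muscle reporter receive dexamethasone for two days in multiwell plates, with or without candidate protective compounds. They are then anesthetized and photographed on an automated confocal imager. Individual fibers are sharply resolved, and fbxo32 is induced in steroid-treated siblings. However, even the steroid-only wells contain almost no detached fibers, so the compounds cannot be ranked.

Likely cause: Larvae move little in wells, and weakened fibers probably stay anchored for lack of strain. A reporter, like phalloidin, can show detachment only once it has happened.

Remedy: Stimulate swimming with heat after treatment and before any anesthetic.

1. Give larvae room to swim in equal volumes, and hold them at 39 °C for one hour. Measure the liquid temperature in both edge and center wells.
2. Include vehicle and steroid-only wells, and keep a duplicate plate at 28.5 °C.
3. Note deaths, add tricaine to 0.2 mg/mL, and image promptly. If scanning is slow, fix all wells together and stain with phalloidin.
4. Count recoiled fibers without knowing the treatment.

Checks: These settings are provisional, especially in plates. Adjust the duration until steroid-only larvae show mild damage and vehicle larvae show almost none, shortening it if larvae die. Avoid warming plates before dosing, which can protect fibers. Film the larvae during heating, because a sedating compound could pass for a protective one. Heat also stresses proteins, so describe hits as reducing detachment under heat challenge.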